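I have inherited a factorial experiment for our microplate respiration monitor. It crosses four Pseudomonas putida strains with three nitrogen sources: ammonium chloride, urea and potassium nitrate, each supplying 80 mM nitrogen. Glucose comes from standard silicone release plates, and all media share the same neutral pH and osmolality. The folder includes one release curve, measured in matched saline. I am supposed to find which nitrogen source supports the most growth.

Using one curve assumes that every treatment receives the same carbon, and here that fails. Above about 20 mM, ammonium roughly halves the measurable glucose from this matrix, whereas urea and potassium nitrate leave it undiminished. The saline curve would credit my ammonium wells with about twice their feed, and I could mistake less glucose for a poorer nitrogen source. Switching to ammonium sulfate would not help.

I therefore need three cell-free calibrations, one in each real medium. I will harvest three wells per time point across the run, correct volumes by weighing, and fit glucose mass as v × t + m0, keeping the burst m0 alongside the rate v. Any saturating tail stays out of the fit.

Then I can compare growth against each medium's own glucose supply, after checking for negligible residual glucose and a low oxygen transfer plateau. That still leaves the feed rates unequal. If they must be equal, I could try the high-release silicone that is almost insensitive to ammonium. It feeds faster and has a larger burst, so I would calibrate it separately.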